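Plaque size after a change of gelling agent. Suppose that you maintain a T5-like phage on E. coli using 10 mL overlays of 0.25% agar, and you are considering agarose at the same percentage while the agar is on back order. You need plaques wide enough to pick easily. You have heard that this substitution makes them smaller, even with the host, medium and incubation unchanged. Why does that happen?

The substitution does shrink them. In overlays of 0.2-0.3%, this kind of phage forms plaques half as wide in agarose as in agar, or narrower still, and the count drops by about a third.

The best bet is gel strength: weight for weight, agarose sets more firmly, which would hinder the phage's movement through the lawn. A less likely possibility is that the charged polysaccharides or minerals in agar help phages attach or spread.

Borrowing ordinary 0.5-0.75% top agar and using it undiluted will not solve the problem. Concentrated gels slow diffusion, leaving small plaques and titers two- to fourfold below those in 0.3% agar.

Make the overlay with 3 g of agar per liter of LB and pour it on a 1.5% agar base. For the easiest picking, 2 g per liter gives roughly double the width with much the same count, but needs extra setting time. Keep one recipe for all plates that you will compare. Borrow enough agar powder to last until the order arrives, and leave the agarose out.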